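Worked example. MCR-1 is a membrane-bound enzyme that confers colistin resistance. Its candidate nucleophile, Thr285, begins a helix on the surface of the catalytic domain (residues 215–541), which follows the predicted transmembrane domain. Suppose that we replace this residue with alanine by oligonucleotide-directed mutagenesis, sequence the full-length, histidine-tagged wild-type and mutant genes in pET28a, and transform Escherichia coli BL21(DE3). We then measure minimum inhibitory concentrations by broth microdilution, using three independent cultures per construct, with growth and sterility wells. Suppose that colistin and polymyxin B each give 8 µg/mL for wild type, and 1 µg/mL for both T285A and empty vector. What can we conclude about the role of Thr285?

Wild-type MCR-1 raises the minimum inhibitory concentration of both polymyxins eightfold. That is three doubling dilutions, well beyond the usual one-dilution uncertainty, and it shows that the construct supplies enough enzyme to confer resistance. T285A removes all of this measurable protection, and sequencing excludes a second mutation in the gene.

The main alternative to lost catalysis is that the mutant protein is degraded or never reaches the membrane. To match empty vector, however, most of the functional enzyme would probably have to disappear. Membrane insertion is directed by the amino-terminal transmembrane region, which is unchanged. Thr285 lies on the surface, so alanine is unlikely to disrupt core packing. A threonine at the start of a helix may cap it, but losing a cap typically costs roughly 1–2 kcal/mol, seldom enough to unfold a domain of this size. Missing or misplaced protein is therefore unlikely. An anti-histidine blot of the membrane fraction could confirm this, although the basic conclusion does not depend on it.

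Thr285 is thus required for detectable MCR-1-mediated resistance to colistin and polymyxin B in this system, most probably because it takes part in catalysis. The result supports its proposed role as the nucleophile in phosphoethanolamine transfer to lipid A, since alanine lacks the necessary hydroxyl group. Establishing that precise chemical role, as opposed to another essential active-site function, would require direct evidence such as a covalent intermediate on Thr285.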